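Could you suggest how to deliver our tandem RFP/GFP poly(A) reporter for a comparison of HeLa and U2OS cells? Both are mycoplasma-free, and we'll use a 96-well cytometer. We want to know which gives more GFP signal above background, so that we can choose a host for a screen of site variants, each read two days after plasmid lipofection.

Contamination is a common worry when lines are compared, but yours are clean.

Comparing cell types through an introduced gene does give me pause, since DNA outside the genome can underreport their differences. Transient poly(A) reporters can do this, for reasons unknown, so conclusions about the lines' own genes call for integration.

It may well happen in your cells too. But your screen will use freshly lipofected plasmid, so that plasmid's output is exactly what you need to know. Any masking is part of the performance you're choosing between.

Use ordinary transient lipofection, with the dose and plate format intended for the screen. Run three transfections per line, read at 48 hours, and choose the host whose RFP-positive cells show GFP furthest above untransfected cells.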